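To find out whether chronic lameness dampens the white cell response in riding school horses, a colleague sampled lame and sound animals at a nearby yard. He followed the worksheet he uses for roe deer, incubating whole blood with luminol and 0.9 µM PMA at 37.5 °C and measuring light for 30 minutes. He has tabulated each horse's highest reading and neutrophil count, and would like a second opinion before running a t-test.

The deer worksheet stops too soon for these animals. Deer blood peaks after some 10–15 minutes, whereas horse blood treated this way needs around 50–60. His highest readings are probably just points on a rising line. A group difference could reflect a later response of equal size, and a null result could hide different peaks.

He should check where each maximum falls, then resample. The tubes should be started within 30 minutes, kept dark alongside buffer controls, and read every 5 minutes for no less than 90 minutes. Because the equine timing is only a provisional estimate, he should confirm on the first few horses that the light actually declines, and prolong the run if it does not.

In place of the t-test, he should commit to a mixed model of all readings divided by neutrophil count, using a random horse intercept and autoregressive errors, and assess age by AIC or BIC. Peak and area can accompany it. Lower curves in lame horses would not by themselves establish stress, particularly if those horses also have gastric ulcers.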